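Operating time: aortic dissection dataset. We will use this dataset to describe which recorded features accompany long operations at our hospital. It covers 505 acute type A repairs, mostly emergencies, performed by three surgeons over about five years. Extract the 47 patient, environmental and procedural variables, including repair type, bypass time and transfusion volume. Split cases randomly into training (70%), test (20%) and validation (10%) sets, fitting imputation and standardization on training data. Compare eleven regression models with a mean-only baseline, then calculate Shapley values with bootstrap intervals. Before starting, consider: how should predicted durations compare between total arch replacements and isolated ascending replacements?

An isolated ascending replacement needs a proximal and a distal anastomosis, usually with a short period of circulatory arrest. A total arch replacement adds a deeper distal anastomosis and reconstruction of the arch vessels, often with a frozen elephant trunk. It generally also needs longer cerebral perfusion, more cooling and rewarming, and more time to secure haemostasis. As a rough estimate, that adds one to three hours. With about 350 training cases, a difference this large should be readily learned, provided both repairs are reasonably represented.

Bypass time and transfusion volume might look like leakage, since neither is known beforehand and bypass time is part of the operating time. That would matter if we were forecasting duration before incision. Our aim is to describe what accompanies long operations in completed cases, so both belong in the analysis.

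Their inclusion does shape how we read the Shapley values. Much of the extra arch work happens on bypass, so a model may credit those minutes to bypass time and give repair type only a modest share. The predicted difference between the groups survives, because each arch case enters the model with its own, usually longer, bypass time. The mean-only baseline will give every case the same duration, while any model that fits usefully should recover the gap. Individual cases will overlap, as an ascending repair with difficult bleeding can outlast a smooth arch repair.

Predicted durations should be clearly longer on average for total arch replacements than for isolated ascending replacements, by roughly one to three hours.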